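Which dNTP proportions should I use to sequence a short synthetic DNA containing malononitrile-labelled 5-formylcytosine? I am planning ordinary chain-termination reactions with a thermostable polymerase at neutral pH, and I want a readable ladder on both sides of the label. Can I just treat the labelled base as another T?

Treating it as T can mislead you. At pH 7.0, Thermo Sequenase pairs the adduct with either A or G and pauses after adding A, creating false stops. It reads through more cleanly, though imperfectly, with 37.5 µM dATP, 150 µM dGTP and the others at 75 µM.

If a different polymerase shares that behaviour, the same recipe may help it too. Compare it with 75 µM of each dNTP on labelled and unmodified templates, omitting terminators. Adopt it if the adduct-specific stop weakens relative to full-length product.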